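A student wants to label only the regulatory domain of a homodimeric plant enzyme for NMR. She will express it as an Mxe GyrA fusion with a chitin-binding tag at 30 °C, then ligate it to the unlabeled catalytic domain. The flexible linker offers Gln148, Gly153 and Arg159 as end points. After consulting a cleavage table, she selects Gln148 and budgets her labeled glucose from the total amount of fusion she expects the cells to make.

Her budget could overestimate the available thioester about twofold, because it assumes that every fusion survives until harvest.

**Question 1. Which end point should she try first, and why?**

She should choose Gly153 and keep another as a backup. Gln and Arg, like Lys, can hydrolyze in warm cultures, turning up to half the fragment into an acid that cannot ligate. Glycine usually loses no more than about a tenth, releases adequately with plenty of thiol, and may ligate better than Gln. Her budget should use yield = fusion expressed × fraction intact × fraction thiolyzed × fraction ligated.

**Question 2. How can she tell whether that choice suits her enzyme?**

She needs an unlabeled pilot, because the evidence is slim, differs between labs, and does not cover other inteins or structured junctions. After about six hours at 25 °C, she runs a thiol-free gel and calculates loss = a/(a + b), where a is free intein intensity divided by its mass and b is the same quantity for the fusion. Heavy loss means moving the junction or trying 18 °C, judged by intact fusion per liter because expression falls in the cold.

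She then captures the fusion on chitin without thiols and applies 200 mM MESNA in strongly buffered HEPES, pH 7.4, at room temperature for at least 12 hours. A bead sample reveals uncleaved fusion, and a 124 Da gain confirms the thioester.

**Question 3. What remains before she orders the glucose?**

She checks the cysteine partner, considering protease processing because Ssp DnaB fusions can cleave entirely in cells. She tests ligation as near 1 mM as solubility permits and squares the efficiency, since 60% ligation would give only about 36% complete dimers. Unreacted fragments can be recovered and religated. Persistently poor ligation of soluble fragments would suggest split-intein trans-splicing in vitro, although that changes more of the linker. Lastly, she measures enzyme activity, because the junction is usually mutated.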